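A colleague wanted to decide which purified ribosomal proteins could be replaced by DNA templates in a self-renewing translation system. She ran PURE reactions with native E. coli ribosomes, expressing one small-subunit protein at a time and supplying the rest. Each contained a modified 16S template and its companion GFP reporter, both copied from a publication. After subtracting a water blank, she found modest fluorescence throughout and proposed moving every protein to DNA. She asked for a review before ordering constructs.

Each reading sums GFP made by new subunits and GFP made by native ones. A water blank cannot separate them. Since unmodified subunits are weak, native translation could make a failed replacement look successful. The order should wait for these steps.

1. Check the published orthogonal Shine–Dalgarno (SD) pair in her own mixture. Its reputation is insufficient, because labs see anything from no leak to about 10% of normal expression. Run candidate and normal reporters with native and engineered subunits separately, plus a blank lacking 16S.

2. Call native output from the candidate A, native output from the normal reporter B, and matched-subunit output from the candidate C. Choose for low leak, A/B, and high discrimination, C/A. The brightest pair may lose.

3. If leak appears, consider complementing the standard strong SD and the 16S anti-SD together. Verify antiparallel pairing and unchanged spacing to the start codon. Leak can fall to assay background, roughly 2%, although the evidence is limited and she should repeat the measurement with her leader. These subunits also read other SDs, which does no harm here. Only native reading of the reporter must be prevented.

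4. Rerun the panel with normal SDs on the protein genes. Use 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein, with purified bS1 to support the complemented pair. Add 16S, reporter and protein templates at 20, 2 and 4 nM respectively.

5. Give the early binders uS7, uS8 and uS15 a two-hour head start on rRNA transcription, or they may be rejected unfairly.

6. Follow fluorescence at 37 °C for four hours, confirming background without the 16S template.

7. Compare each reaction with and without its protein template. A gain supports replacement. No gain is ambiguous, since the protein may be dispensable or its template may compete for resources.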